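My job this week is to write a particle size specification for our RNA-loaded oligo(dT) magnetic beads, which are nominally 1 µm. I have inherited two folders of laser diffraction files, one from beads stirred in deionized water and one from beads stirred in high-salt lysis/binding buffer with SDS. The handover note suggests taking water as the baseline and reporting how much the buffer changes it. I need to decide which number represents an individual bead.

These distributions come from whatever crosses the laser, so beads stuck together register as one larger particle. Loaded beads can reach roughly 3–6 µm within minutes in vigorously stirred water, growing larger at higher concentration, while staying near 1.1 µm in high-salt SDS buffer. Reasoning from salt screening alone would have me choose the wrong baseline. I will take my reference from freshly sonicated beads in the buffer. Since evidence across bead types is thin, I will size both suspensions every five minutes and confirm single beads under the microscope.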